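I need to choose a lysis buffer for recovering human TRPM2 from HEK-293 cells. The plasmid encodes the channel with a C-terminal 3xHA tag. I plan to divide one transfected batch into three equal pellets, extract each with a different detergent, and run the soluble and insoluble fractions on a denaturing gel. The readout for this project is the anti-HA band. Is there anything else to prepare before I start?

This construct makes me pause, because triple HA on the C-terminus of human TRPM2 nearly wipes out its H2O2 response in these cells. The channel also gives only small ADP-ribose currents, despite appearing at the surface. If I were measuring calcium or current, I would end the protein after one HA copy and check it against the untagged channel with both stimuli.

But what am I asking this protein to do? It only has to show up on a blot. The triple-tagged channel is readily detected at its expected size, and nothing in my comparison requires it to open. Whatever the repeats do to gating, they still let me see which fraction contains the protein. Recloning would cost time without improving that answer.

I'll keep the plasmid, add a mock lysate to identify nonspecific bands, and load equal cell equivalents of each soluble and insoluble fraction. Using unsaturated exposures, I'll pick the buffer that puts the largest share of full-length TRPM2 into the soluble fraction.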